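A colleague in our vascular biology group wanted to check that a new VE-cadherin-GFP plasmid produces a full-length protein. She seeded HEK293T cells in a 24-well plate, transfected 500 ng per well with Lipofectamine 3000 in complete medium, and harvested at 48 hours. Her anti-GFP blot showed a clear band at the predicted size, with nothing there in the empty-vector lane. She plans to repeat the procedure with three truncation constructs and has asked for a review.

A band like this appears when lipid complexes carry plasmid into cells, some of it reaches the nucleus, and the encoded protein accumulates. Its strength depends on delivery and on whether the cells permit expression.

In primary endothelial and vascular smooth muscle cells, expression is often poor, probably because cytosolic DNA activates cGAS–STING and a TBK1/IKKε-dependent interferon response. Those cells benefit from a modest DNA dose and a day of the inhibitor MRT67307. Here the protein is endothelial, but the host is HEK293T, which lacks effective cGAS–STING signaling. The inhibitor would add a perturbation with no such response to relieve. Her ordinary procedure is right, and she should continue as follows.

1. Seed the cells so that they are 70–90% confluent the next day. Allow wells for each truncation, the full-length construct and the empty vector.
2. For each well, dilute 500 ng of plasmid and 1 µL of P3000 in 25 µL of Opti-MEM.
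3. Dilute 0.75–1.5 µL of Lipofectamine 3000 in another 25 µL, keeping the amount she used before. Combine the tubes and wait 10–15 minutes.
4. Add the complexes dropwise to the cells in complete medium. A medium change is unnecessary unless the cells look stressed.
5. At about 48 hours, inspect GFP fluorescence. Rinse gently with cold PBS, since these cells detach easily, and lyse with protease inhibitors.
6. Load equal amounts of protein, and probe for GFP and a loading control.
7. Compare each band with its predicted size, allowing about 27 kDa for GFP and some extra mass for glycosylation. Repeat with an independent transfection.

If one truncation is faint while the full-length control is strong, she should check its reading frame, DNA quality and protein stability. Her existing blot supports the conclusion that the plasmid makes full-length protein, and she can go ahead.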